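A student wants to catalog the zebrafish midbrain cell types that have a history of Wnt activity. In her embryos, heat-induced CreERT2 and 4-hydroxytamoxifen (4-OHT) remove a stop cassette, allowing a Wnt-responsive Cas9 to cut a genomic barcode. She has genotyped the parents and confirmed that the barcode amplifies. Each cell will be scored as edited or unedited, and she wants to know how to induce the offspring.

Shock at 8 hours (37°C, 35 minutes), then keep embryos in 10 µM 4-OHT. From 24 hours, thermocycle them singly in PCR tubes 16 times, alternating 25 minutes at 37°C with 45 at 28.5°C.

Editing requires excision. If each transient burst of CreERT2 unlocks a fraction p of remaining cells, n bursts unlock 1 − (1 − p)^n. A small p demands many bursts, so three scattered shocks disappoint. Expect roughly fourfold more editing than with one shock, similar survival and larger deletions. Support is limited, so sequence single-shock siblings alongside.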